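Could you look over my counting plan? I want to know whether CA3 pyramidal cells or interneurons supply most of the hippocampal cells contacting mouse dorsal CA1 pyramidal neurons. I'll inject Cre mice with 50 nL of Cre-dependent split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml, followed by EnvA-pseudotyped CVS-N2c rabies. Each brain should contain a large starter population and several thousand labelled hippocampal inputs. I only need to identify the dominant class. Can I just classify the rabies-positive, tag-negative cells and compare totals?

Yes, you can. This preparation labels up to about 20 cells near the injection even without Cre, and they pass for inputs because they lack clear helper-tag staining. When a starter has only a few dozen local inputs, a conclusion has to survive subtracting the highest count from matched no-Cre animals. You will have several thousand, so that background is under 1% of your total and cannot overturn a clear majority, even if it all falls in one class. Count as usual and report the dominant class from the uncorrected totals.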